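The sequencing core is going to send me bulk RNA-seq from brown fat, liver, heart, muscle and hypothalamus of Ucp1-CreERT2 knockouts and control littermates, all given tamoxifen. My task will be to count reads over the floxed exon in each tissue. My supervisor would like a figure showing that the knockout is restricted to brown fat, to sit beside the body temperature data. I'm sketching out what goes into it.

Sequencing has the same gap as a qPCR panel, because extra depth can't cover a tissue nobody dissected. Here I'm missing the choroid plexus, where this driver with Ai9 can show recombination in a small fraction of cells. Cre activity is the probable cause, but I can't infer that our exon is lost there.

For the specificity figure, I want our driver crossed to Ai9, with matched age, housing and tamoxifen, plus Cre-negative and uninduced controls. I'll scan organs under the fluorescence stereomicroscope, section the positives and list every extra site.

For the temperature claim, I need genomic PCR for our recombined allele on choroid plexus from several treated mice of each genotype. I'll dissect it before brown fat to avoid carryover and use DNA dilutions to confirm detection below the labelled fraction. A Cre-dependent band means deletion. No band means I write "no detectable deletion" and still mention the reporter signal.

If deletion there could account for a temperature change, I'll ask for an independent driver before we credit brown fat alone.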